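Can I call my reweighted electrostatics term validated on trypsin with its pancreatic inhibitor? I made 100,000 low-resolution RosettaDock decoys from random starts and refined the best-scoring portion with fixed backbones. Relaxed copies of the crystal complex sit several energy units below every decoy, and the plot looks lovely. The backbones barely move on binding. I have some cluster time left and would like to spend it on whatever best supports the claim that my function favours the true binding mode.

Most people would refine the top clusters harder, or split the run and compare halves. Neither can exclude a basin that was never visited. Refinement reaches only about 3–4 Å interface RMSD, so your native had a guaranteed start in its funnel while deeper rivals could have been missed.

Spend the time on low-resolution, rigid-body replica exchange in RosettaScripts. Pick three temperatures spanning mostly bound to mostly unbound, with about 25% swap acceptance. Restrain centre separation beyond the sum of the partners' maximum radii plus 8 Å. Run four random-start simulations of five million steps, attempting swaps and saving every 1,000, with the contact reward capped at −10 in two.

Throw out the hottest level and interchain scores above +10, then refine all the rest, since coarse ranks are unreliable. Plot interface energy against interface RMSD alongside 1,000 matching native refinements built from the same monomers.

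Any clearly deeper false funnel is a failure. Claim a provisional pass only if replicas keep binding and unbinding, independent runs agree, and the native remains clearly lowest. Otherwise, report it as inconclusive.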